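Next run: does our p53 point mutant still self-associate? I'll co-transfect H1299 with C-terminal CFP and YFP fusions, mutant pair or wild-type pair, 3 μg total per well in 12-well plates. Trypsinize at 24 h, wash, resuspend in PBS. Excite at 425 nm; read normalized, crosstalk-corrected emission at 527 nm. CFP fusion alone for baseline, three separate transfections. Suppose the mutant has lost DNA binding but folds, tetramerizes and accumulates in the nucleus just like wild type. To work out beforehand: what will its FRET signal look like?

Let's start with what brings the fluorophores together. p53 tetramerizes through a domain near its C terminus, separate from the DNA-binding core, and it does not need DNA to do so. Our tags sit on flexible tails just beyond that domain, so tetramers containing both colours should bring some CFP and YFP within transfer range. Even if dimers form largely from one transcript and are single-coloured, they can pair into mixed tetramers. All of this applies equally to the mutant.

Could we get the same signal just by crowding the nucleus? Transfer is half-maximal at about 5 nm, and substantial FRET between randomly distributed soluble proteins needs acceptor concentrations approaching the millimolar range. Even at a generous rough estimate of 10 µM, typical spacing is tens of nanometres, so that contribution should be small. Aggregates could bring tags closer, but we have stipulated a normally folded mutant, which gives us little reason to expect them. CFP alone does not test this, so a tetramerization-defective pair would be a useful negative control if the real mutant's folding is uncertain.

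We should also consider expression. H1299 cells have no endogenous p53 to dilute the tagged subunits, but introduced wild type can induce MDM2, arrest and some death, whereas our mutant should not. The mutant samples may therefore be brighter. Normalization and crosstalk correction should remove most of that difference, provided the YFP-to-CFP ratios are similar, and at these expression levels both proteins should be largely oligomeric.

So we expect the mutant pair to show sensitized emission at 527 nm clearly above the CFP-only baseline and about equal to the wild-type pair after normalization. Losing DNA binding should not remove the signal. That result would support retained self-association, although FRET alone would not tell us the exact number of subunits.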